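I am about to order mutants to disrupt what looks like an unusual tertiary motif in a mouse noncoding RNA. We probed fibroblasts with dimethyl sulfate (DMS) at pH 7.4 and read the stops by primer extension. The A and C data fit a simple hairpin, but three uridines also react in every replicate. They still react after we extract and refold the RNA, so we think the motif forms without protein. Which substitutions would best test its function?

Positions written as U in a cellular RNA can be pseudouridine, which appears more reactive toward DMS and survives extraction and refolding. Your motif may therefore not exist, and a substitution could erase a band simply by removing a modification site.

Hold the order. Keep the three bands in your profile, fold using A and C alone, and consult known modification maps. Then expose denatured RNA from untreated cells to the carbodiimide CMCT, precipitate it, and incubate it at pH 10.4 for four hours at 37 °C so that adducts remain only on pseudouridine. Compare primer extension stops with a control lacking CMCT. Also probe an unmodified transcript beside identically refolded cellular RNA.

Sites that are CMCT-positive and lack DMS bands in the transcript are probably pseudouridines, so design those mutants as tests of modification. Sites that are CMCT-negative and react in both RNAs are better candidates for a structural study. The connection between DMS and pseudouridine is tentative, with mixed results across labs, so let these controls decide.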